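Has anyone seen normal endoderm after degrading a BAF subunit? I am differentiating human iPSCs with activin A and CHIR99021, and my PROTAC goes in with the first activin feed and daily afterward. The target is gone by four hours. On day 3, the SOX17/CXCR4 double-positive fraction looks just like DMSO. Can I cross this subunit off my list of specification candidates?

Not yet. Your cells began responding to activin while the subunit was present, and its chromatin effects may outlast it. Start the PROTAC 24 hours before activin, confirm depletion with OCT4 and NANOG intact, and continue dosing. Run DMSO and your original schedule alongside. If a phenotype emerges, stagger the first dose while treating to harvest, then separately stagger washout in pretreated wells. That brackets the sensitive period. You need this mapping because the suggested lead comes from one neural protocol and may differ for endoderm.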